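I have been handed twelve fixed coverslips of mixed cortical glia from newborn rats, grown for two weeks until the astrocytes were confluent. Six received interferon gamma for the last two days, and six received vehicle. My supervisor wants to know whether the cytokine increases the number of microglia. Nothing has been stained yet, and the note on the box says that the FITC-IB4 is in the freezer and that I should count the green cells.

What would I actually be counting? My vehicle coverslips probably hold mostly ramified microglia, which IB4 can leave as dim as the astrocytes, while round, activated cells shine. I would undercount the controls, and mere rounding could pass for growth. A lower threshold would just admit astrocytes. I will therefore stain all twelve for Iba1, count every nucleus in a positive cell body, and keep IB4 for the round subset. The evidence for this loss is only qualitative, so I will check how many Iba1-positive cells the lectin misses in my controls.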